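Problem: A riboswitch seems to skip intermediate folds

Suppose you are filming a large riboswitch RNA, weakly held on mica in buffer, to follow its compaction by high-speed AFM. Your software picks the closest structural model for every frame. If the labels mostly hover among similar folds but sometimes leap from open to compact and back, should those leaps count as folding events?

Do not count them yet. A molecule that moves between scan lines leaves several poses in one frame. In simulated images of a membrane protein complex, this cuts exact-state fitting accuracy by over half and makes large errors much more common. Assume that loosely held RNA is at risk too.

Before committing over a month of computing, render a few hundred images of known folds, with and without line jitter matched to your movies, and fit them. Your current software is adequate if the folds you need remain distinguishable. If motion is responsible, expect false leaps to multiply in the jittered set.

In that case, simulate the transition, cluster it into states, and generate clean and line-jittered image pairs. Set the jitter caps to cover your distortion, because accuracy falls steeply far past them. Train a joint classifier and denoiser on 100 × mean squared error plus cross-entropy, and check it on held-out trajectories and real RNA in two known states. Relabel the movie, fit orientations to the denoised frames, and count folding events from the new labels.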